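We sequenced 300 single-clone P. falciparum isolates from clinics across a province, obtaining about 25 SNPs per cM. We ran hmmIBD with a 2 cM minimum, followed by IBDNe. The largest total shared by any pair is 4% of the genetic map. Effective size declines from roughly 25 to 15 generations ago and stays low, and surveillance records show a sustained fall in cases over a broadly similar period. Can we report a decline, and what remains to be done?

Yes, you can report it. A feature near generation 20 deserves extra suspicion when a sample includes immediate relatives. Their segments, from ancestors less than 1.5 generations back, can contribute to a false dip despite accurate calls. Removing those segments helps greatly in simulations but is difficult in field data, and longer cutoffs retain them while harming older estimates.

However, your closest pair shares just 4% of the map, far below the quarter to half common in siblings. You have no immediate relatives to prune, so proceed with the standard analysis.

Keep all 300 genomes and the 2 cM minimum. Plot the estimate with its bootstrap confidence intervals, and state the genetic map and any generation time you assume. Describe a broad decline in effective size, citing the surveillance records as independent support and keeping the timing approximate.

Laboratories have had mixed results with the fine detail of these curves, so make the routine check that the decline is large relative to your intervals, and leave small wiggles uninterpreted.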